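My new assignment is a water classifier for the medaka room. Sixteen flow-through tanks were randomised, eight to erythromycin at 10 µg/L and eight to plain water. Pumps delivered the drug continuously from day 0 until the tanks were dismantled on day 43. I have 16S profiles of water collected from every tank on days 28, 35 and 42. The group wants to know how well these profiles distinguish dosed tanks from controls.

The main thing is to label samples by assigned treatment and keep each tank's three samples together during validation. Otherwise the model could earn a good score by recognising tanks.

I did consider whether treatment labels might mislead. That happens when water is collected after washout, since its shift can fade within a week even while skin remains altered, or early in a low-dose exposure, when it may need two weeks to emerge. Here the pumps ran until day 43, and sampling began four weeks in. Every treated sample comes from sustained, ongoing exposure, so the ordinary labels stand and all three dates go in.

I'll bring the profiles to equal read depth and fit a regularised logistic regression, leaving out one dosed and one control tank at a time. Feature selection and tuning will stay inside the training folds. Both classes share the same dates, so ordinary drift should not favour either. I'll report sensitivity and specificity, with uncertainty calculated across tanks, and state that the result applies to water under continuing exposure.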